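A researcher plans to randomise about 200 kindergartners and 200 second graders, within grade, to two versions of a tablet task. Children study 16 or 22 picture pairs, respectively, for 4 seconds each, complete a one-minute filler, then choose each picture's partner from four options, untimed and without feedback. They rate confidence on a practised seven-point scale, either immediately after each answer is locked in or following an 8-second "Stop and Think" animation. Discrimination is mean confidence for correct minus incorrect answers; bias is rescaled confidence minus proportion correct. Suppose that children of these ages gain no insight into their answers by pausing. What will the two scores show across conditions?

Both scores compare confidence with accuracy, so they can move if either one changes. Here each answer is locked in before the animation plays, and randomisation balances memory ability within each grade. Could the pause group still recognise fewer pairs, and so appear to monitor differently? The animations add roughly two to three minutes to the whole test, so the average item is tested only about a minute or so later. Recognition of picture pairs should fade little over that extra time, and with no feedback, the pauses teach nothing about later items. Any accuracy gap should be too small to shift either score appreciably.

With no insight gained from pausing, discrimination and bias should each be about the same in the two conditions, within sampling error, in both grades. Children will probably be somewhat more confident in correct than incorrect answers, and overconfident overall. Second graders may well discriminate better and show less overconfidence than kindergartners, but that age difference should appear equally with and without the pause.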